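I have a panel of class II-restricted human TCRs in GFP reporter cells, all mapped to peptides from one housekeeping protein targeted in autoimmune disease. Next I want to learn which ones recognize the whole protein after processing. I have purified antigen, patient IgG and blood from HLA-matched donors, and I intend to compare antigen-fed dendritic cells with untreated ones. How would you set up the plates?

Design them to explain the untreated signal. Your dendritic cells synthesize this protein and may present it unaided, pushing a real responder's fold change toward one.

Above all, split the untreated wells between HLA-blocking antibody and isotype, each at 10 µg/mL, just as you do the fed wells. Run monocytes or PBMCs from the same donor alongside, since their baselines may be lower.

Preincubate antigen with high-titer patient IgG for an hour, for final concentrations of 2 and 20 µg/mL respectively. Load dendritic cells during overnight LPS maturation. Then culture 50,000 reporters overnight with 50,000 dendritic cells or monocytes, or 300,000 PBMCs. Include reporter alone, free protein, patient IgG alone, protein with healthy IgG, peptide and an irrelevant TCR.

Score fed minus untreated, then untreated isotype minus untreated blockade, against replicate noise and the irrelevant TCR. If the second difference is large, retain the receptor and look for a blockable feeding response on the weaker presenters. This pattern's frequency is unknown, and attributing it to your protein requires knockdown and further donors sharing only the restricting allele.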